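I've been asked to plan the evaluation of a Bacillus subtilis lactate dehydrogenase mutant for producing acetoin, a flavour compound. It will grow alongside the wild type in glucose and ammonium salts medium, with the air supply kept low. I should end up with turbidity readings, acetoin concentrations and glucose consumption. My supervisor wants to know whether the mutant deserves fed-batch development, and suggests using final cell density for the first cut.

I won't cut on cell density alone. In oxygen-limited Corynebacterium glutamicum making 3-amino-4-hydroxybenzoate, a Δldh strain grows poorly in urea-free medium while outproducing its parent, and urea improves its growth. That evidence covers one strain of another species, so for Bacillus, urea is only something to test.

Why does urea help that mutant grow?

The reason is unknown. It may serve as a nitrogen source, but its breakdown also releases CO2, and it might benefit the parent too. Making lactate regenerates NAD+, yet a response to urea neither confirms nor excludes a redox limit.

I can test it without knowing the mechanism. I'll grow mutant and wild type in replicate, without urea and at several doses, holding stirring, airflow, volume and pH constant. Every culture gets both biomass and acetoin measured.

If the mutant grows better without losing titre, both strains get urea in fed-batch. Equal gains would mean a general medium improvement. If nothing changes, I'll look for another limit but keep the mutant if its titre is good. I'll make the final choice on fed-batch titre and yield in one shared medium.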